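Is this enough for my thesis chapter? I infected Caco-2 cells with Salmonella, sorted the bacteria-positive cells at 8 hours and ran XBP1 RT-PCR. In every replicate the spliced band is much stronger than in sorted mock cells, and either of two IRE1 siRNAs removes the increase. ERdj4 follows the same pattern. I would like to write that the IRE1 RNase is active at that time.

Yes, go ahead. This assay misleads when splicing stays flat during infection, because the ligase RTCB may be depleted while phosphorylated IRE1 still signals to JNK. That situation calls for early phospho-IRE1 and RTCB blots. Experience varies among labs, so each system needs checking, and you can do that from your existing gel: the infected cells themselves make more spliced product. Both cutting and rejoining are evidently working, and your knockdowns tie the increase to IRE1. Quantify spliced/(spliced + unspliced) against mock and report the RNase as active at 8 hours.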